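What else leaves with the piece you remove? Deleting a floppy loop from a DNA polymerase can cripple it, merely because the deletion includes one DNA-contacting residue at the edge. Spare that residue, and the supposedly vital loop proves dispensable in the same assay.

In yeast, researchers replace GFP's lysines so that stalled, unfinished copies escape destruction and clump. But the protein also becomes scarce, perhaps because it folds badly, and clumps are hard to detect. The errors run in opposite directions, but each edit changes something it was supposed to leave alone.

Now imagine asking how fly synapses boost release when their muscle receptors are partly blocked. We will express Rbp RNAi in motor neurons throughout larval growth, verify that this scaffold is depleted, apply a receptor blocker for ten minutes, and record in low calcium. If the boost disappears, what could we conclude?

For days, these neurons will have lacked part of a tightly linked apparatus, and one loss can bring on others. Rbp stands where the loop and lysines stood, and its partners are what we assume we left alone. We might therefore award Rbp a role that belongs partly to them.

We could conclude only that the treatment prevents the boost. Rbp knockdown also lowers cac and Rim and roughly halves unc-13 mRNA, possibly because their expression is coordinated. So quantify those transcripts, and stain for Unc-13A at individual active zones. If it is down, borrow the enzymologist's remedy: put it back while Rbp stays low, and ask whether the boost returns.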